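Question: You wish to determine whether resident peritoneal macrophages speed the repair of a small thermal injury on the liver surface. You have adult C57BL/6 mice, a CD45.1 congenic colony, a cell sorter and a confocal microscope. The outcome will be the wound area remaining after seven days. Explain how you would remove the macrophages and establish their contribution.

Model answer: Any removal experiment infers a contribution from a difference, and here the target has close relatives beside the wound. A tool that affects both reports their combined effect, which may exaggerate, hide or reverse the one sought. In oxygenated lake water, for instance, BES is used to inhibit methane-producing microbes but can stimulate another methane source, possibly photosynthetic bacteria, so an unchanged rate proves little.

The obvious tool, intraperitoneal clodronate liposomes, passes through lymph and blood to Kupffer cells. If their turnover slows repair, cavity cells get undue credit. If it hastens repair, a real contribution could be missed. Its actual effect is unknown.

I would inject 0.0625 mg in 250 µl, which eliminates cavity residents without overt neutrophilia. It does not confine depletion: most Kupffer cells are gone by 24 hours, and omental macrophages appear partly lost. I would examine lavage, liver and omentum at 24 hours, injury and endpoint, reporting TIM4-positive fractions alongside totals, because TIM4-negative recruits can restore Kupffer numbers.

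On day eight, half the depleted mice would receive 100,000–200,000 purified CD45.1 cavity macrophages. I would then injure both halves and undepleted controls, locate the donor cells, and assign cavity macrophages a role only if they rescue a repair defect.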